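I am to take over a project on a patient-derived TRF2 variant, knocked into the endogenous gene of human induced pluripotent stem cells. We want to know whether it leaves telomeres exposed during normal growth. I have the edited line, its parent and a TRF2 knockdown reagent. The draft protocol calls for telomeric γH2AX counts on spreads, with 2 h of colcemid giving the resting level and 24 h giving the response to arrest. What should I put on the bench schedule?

Each spread comes from a cell that passed through interphase, entered mitosis and was held there until harvest. Its foci could date from any of those stages. Calling the 2 h count a resting level relies on mitotic loss of protection being slow, and normally it does appear to take about four hours of arrest.

I know of an exception. In immortalised human fibroblasts depleted of TRF2, introduced Ser62 mutants protect telomeres in interphase yet allow metaphase foci at 2 h. The draft protocol would wrongly call them defective in interphase.

Why do their foci come so early? Most likely the mutations shorten the delay before arrested cells lose protection. They might instead uncover telomeres in late G2, or at every entry into mitosis even without arrest. I don't have to choose, because under any of these explanations the early spread gives a false picture of most of interphase.

The effect is known in one fibroblast line, and it isn't established for stem cells or endogenous mutations. Still, mine is a new allele, so interphase gets measured directly.

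I will fix untreated edited and parental cells and count γH2AX foci that coincide with telomeres in interphase nuclei. I will also score parental cells with TRF2 knocked down and no rescue, so that I can trust a low count in the variant.

From sister cultures I will make spreads after 2 h and 24 h of 100 ng/mL colcemid. The undepleted parent serves both as my wild-type comparator and as the reference for the normal response to arrest.

I will compare variant with parent in nuclei, and again in 2 h spreads, never across assays, since they resolve telomeres differently. Should the excess turn up only in spreads, the label "resting level" comes off that sample.

Both metaphase counts will be reported in full, because their difference omits any early mitotic damage. The untreated coverslips go first on the schedule.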